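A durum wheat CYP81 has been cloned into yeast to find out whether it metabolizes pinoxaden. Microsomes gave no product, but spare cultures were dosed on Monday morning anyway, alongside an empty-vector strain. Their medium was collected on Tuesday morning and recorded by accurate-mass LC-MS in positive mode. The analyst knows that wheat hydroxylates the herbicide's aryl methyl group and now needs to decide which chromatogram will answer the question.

The target follows from tracing a molecule through the culture. Ester hydrolysis first gives an ion at 317.186. Hydroxylation adds oxygen, giving 317.186 + 15.995 = 333.181. This is a primary alcohol, so it can lose two hydrogens to give the aldehyde at 331.165. Another oxygen gives the acid at 347.160.

Now consider direction. Reductases can return aldehyde to alcohol, but essentially nothing returns from the acid. Each passage through the aldehyde is thus another chance to leave the pool for good, and by Tuesday the wheat metabolite may be undetectable.

The analyst should therefore plot all three products, expecting a modest peak at 347.160. It must exceed the empty-vector trace and be verified with fragments or a standard. Such a peak supports hydroxylation despite the microsomal blank, since either assay can miss what the other finds. Only failure in both would justify calling the enzyme inactive toward pinoxaden.

This reasoning supplies no rates, and experimental support covers few conditions. Sampling at 1, 3 and 6 hours may catch the alcohol, while giving that alcohol to control yeast tests whether the host can complete the oxidation.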